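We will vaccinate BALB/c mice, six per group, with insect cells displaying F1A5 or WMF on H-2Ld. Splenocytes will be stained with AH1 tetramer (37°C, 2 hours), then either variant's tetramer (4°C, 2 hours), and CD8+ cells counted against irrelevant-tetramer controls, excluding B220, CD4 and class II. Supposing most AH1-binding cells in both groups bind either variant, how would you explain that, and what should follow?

Let's ask what differs between our two stains. AH1 goes first and warm, so it can occupy and internalise receptors before the variant arrives. Weakly binding cells may also escape detection despite responding to peptide. These errors won't cancel against an irrelevant tetramer, but both lose double positives. Since most cells already stain, correcting them would strengthen our finding.

Could we instead be creating double positives? Stickiness or CD8-mediated binding would have to label most AH1-positive cells. An irrelevant H-2Ld tetramer matched for fluorophore, concentration and position in the sequence should reveal that, and our exclusion markers remove many sticky cells, so this is unlikely.

We would therefore read this as real cross-reactivity: both vaccines expand AH1-binding cells whose receptors largely recognise both variants, presumably because the three complexes present similar surfaces. That doesn't mean the vaccines recruit identical clones, or cells equally sensitive to AH1, and it says nothing about variant-specific cells outside our AH1 gate.

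Next we should sequence receptors from sorted AH1-binding cells in each group and compare cytokine responses across titrations of all three peptides, followed by tumour-cell killing. Any difference between the vaccines is more likely to lie in clonotypes, numbers or sensitivity to native AH1.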